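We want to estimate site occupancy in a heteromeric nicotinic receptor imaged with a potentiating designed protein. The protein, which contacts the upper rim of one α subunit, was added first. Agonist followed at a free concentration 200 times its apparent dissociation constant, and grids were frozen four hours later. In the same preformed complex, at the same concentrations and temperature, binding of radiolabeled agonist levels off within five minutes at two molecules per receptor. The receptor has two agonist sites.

Density in a pocket arises from averaging occupied and unoccupied particles, so it tracks the bound fraction θ at freezing. For a simple site exposed to free agonist at concentration L, filling obeys dθ/dt = aL(1 − θ) − bθ, where a and b are the effective entry and exit rate constants. Starting from an empty site, integration gives

θ(t) = [L/(L + K)] × [1 − exp(−t/τ)],

where K = b/a and τ = 1/(aL + b).

The conventional estimate keeps only the first factor. It can fail when a potentiator added beforehand closes the lid of a subunit it touches, even from far away, making τ longer than the incubation. That mechanism is tentative, but it would leave a shut, vacant pocket.

Here the preformed complex takes up both agonist molecules within five minutes, so no slow site remains unaccounted for. After four hours the exponential is negligible, and θ = 200/201, or essentially one. Use the equilibrium estimate, build agonist into both densities, and carry out ordinary model validation.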